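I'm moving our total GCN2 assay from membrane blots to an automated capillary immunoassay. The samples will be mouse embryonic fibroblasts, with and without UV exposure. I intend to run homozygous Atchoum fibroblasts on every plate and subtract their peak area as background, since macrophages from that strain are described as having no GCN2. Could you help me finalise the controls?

Atchoum fibroblasts contain GCN2 with or without UV, despite the macrophage report, probably because their damaged splice donor still allows some protein production. Changing instruments won't remove that protein, so you would be subtracting real signal. Many splice mutants are effectively null, but each needs checking in the cells being used. Run a total GCN2 pilot under both conditions with Atchoum, diluted wild type and fibroblasts carrying the exon 12 deletion, Eif2ak4^(tm1.2Dron), which lack the protein. Try another antibody if all three share the peak, and take your background from the deletion cells.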